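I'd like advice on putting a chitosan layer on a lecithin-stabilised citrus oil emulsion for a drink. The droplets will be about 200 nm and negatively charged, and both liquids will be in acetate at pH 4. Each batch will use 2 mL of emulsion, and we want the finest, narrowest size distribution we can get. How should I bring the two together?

Your droplets have to cross from one sign of charge to the other. Particles repel when all are on the same side of that crossing, but attract when some have crossed ahead of the rest. A leisurely addition prolongs that mixed state.

If you drip emulsion into chitosan, the early droplets will become positive and may gather up the negative ones added afterwards, even with polymer to spare. You could get a coarse product at every drip rate and wrongly blame the ingredients. Liposomes coated with an oppositely charged polymer can behave like this, probably by that route. I can't promise that an emulsion will, so test it directly.

Measure the uncoated droplets first. Then add emulsion to an equal volume of excess chitosan stirred at about 1000 rpm, making replicates at 10 µL/s, at about 250 µL/s and with one quick push of the pipette. Keep whichever reproducibly stays closest to the starting size and polydispersity. Slow rates that match each other settle nothing until the quickest has also failed to improve on them. If flocs persist, vary chitosan in both directions, say half and double, with everything else fixed. Too little promotes aggregation, but with slowly coated liposomes, at least, generous chitosan can also broaden the distribution.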